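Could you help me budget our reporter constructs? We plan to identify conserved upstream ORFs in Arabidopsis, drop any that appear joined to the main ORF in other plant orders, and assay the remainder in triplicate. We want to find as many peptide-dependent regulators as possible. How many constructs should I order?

Your total rests on an all-or-nothing exclusion made before testing. Such rules lose whichever real cases depart from the typical picture. Microscopists who require the scaffold protein gephyrin at every inhibitory synapse, for instance, disproportionately miss those on cell bodies.

You would miss regulators whose genes also make fused splice variants, so your order would be too small. Real regulators can be fused in roughly a quarter of homologous transcripts, even across distant orders.

Recount using each candidate's fused fraction among at least ten transcripts. Keep those below 0.3, after checking that known regulators pass. Include those just under the line, which remain undecided. Then budget two constructs apiece: the native leader, and a mutant frameshifted through the conserved region with its start and stop preserved.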